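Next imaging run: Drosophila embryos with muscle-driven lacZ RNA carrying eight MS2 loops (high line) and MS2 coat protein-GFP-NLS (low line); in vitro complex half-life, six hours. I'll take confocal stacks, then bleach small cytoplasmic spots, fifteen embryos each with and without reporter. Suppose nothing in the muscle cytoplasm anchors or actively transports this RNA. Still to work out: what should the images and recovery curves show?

Let's follow the GFP in each group. Without reporter, the NLS concentrates the coat protein in nuclei. With reporter, it binds the loops and goes wherever the RNA goes, and pairing high RNA with low coat protein should leave little of it unbound.

Could those localization signals hold the RNA in the nucleus? Each transcript carries up to eight coat protein dimers, and a six-hour half-life suggests they stay on. But an NLS is an import signal with no inherent anchoring activity, and mRNA leaves through its own export machinery, which is made directional by remodeling at the cytoplasmic face of the pore. To erase our signal, retention or reimport would have to outcompete that process for a large, ribosome-loaded transcript. That is unlikely, and NLS-tagged coat protein is routinely used to follow cytoplasmic RNA.

Next, we should ask whether the two groups report on the same thing after bleaching. Control cytoplasm contains a little free protein, while reporter cytoplasm contains mostly RNA-bound protein, so the control is no background curve to subtract. Could tag exchange masquerade as RNA movement? It would need to occur within seconds to minutes. Even if dissociation were ten times faster in the embryo, only about 2% would exchange in a minute. Free protein may add a small, fast component, but the low expression limits it.

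We should therefore see mainly nuclear GFP with dim cytoplasm in controls, and clearly increased cytoplasmic GFP in reporter muscles, with some nuclear signal remaining. With only eight loops, we expect a diffuse or finely grainy pattern without specific localization. Reporter spots should recover smoothly and nearly completely, after correcting for total fluorescence lost, over roughly seconds to tens of seconds depending on spot size. Recovery should be diffusive, with no directional bias beyond that imposed by fiber geometry. Controls, if bright enough to measure, should recover much faster, in roughly a second or less.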